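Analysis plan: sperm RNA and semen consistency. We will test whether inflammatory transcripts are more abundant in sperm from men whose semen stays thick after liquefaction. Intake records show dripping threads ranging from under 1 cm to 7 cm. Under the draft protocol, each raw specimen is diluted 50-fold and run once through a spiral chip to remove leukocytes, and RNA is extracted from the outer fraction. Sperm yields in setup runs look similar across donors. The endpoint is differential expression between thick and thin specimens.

The comparison requires equally clean sperm in both groups, which a single pass is unlikely to provide. In viscous, unwashed semen, leukocyte-sized particles can shift to the sperm outlet even at 50-fold dilution, and most may be carried over. Sperm still focus normally, so yield gives no warning. Because leukocytes contain far more RNA than sperm, this contamination could create the very inflammatory signature we are seeking.

Preparation and analysis will therefore proceed as follows.

1. We will classify threads up to 2 cm as low viscosity, 2-4 cm as intermediate, and over 4 cm as high, anticipating interference in both upper grades.
2. We will dilute 1 mL to 50 mL. Separate test aliquots will receive fluorescent 10-µm beads to represent leukocytes and 6-µm beads to trace sperm.
3. At the flow rate optimized with washed cells, we will start with four passes, recirculating the outer output and discarding the inner. In thick specimens, the first one or two mainly condition the fluid, and later passes purify it. The final volume, about 3 mL, must exceed the system's dead volume.
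4. We will count beads and sperm after each test pass and image the large beads to confirm their return to the inner wall. Cumulative carryover will be c1 × c2 × … × cn, using each pass's own measured fraction retained.
5. Processing will end at a purity limit fixed in advance for both groups. Specimens whose focusing never recovers will be diluted further or prewashed.
6. We will count real leukocytes before extraction, compare expression only among fractions meeting the limit, and report pass numbers and exclusions by group.

The suspected cause, gel-like material occupying the inner wall until it is broken up or discarded, is unconfirmed. Support rests on beads, few donors, and one channel design, which makes our leukocyte counts essential. Findings will describe total sperm, since the chip selects for neither motility nor viability.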